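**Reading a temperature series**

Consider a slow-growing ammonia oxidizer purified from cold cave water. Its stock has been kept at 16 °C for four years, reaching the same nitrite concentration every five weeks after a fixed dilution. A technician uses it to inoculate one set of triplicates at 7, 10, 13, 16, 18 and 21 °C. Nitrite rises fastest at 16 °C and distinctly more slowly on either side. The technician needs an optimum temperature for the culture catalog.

A single batch can mislead when its fastest growth occurs above the maintenance temperature, because that pace may fade over later transfers. Such a result needs at least three passages to confirm it. Here the fastest temperature is the one at which the stock has grown steadily for years, so its sustainability is already established.

The usual calculation therefore suffices. Fit ln(nitrite) against time over each bottle's exponential phase, average the slopes by temperature, and report the peak, 16 °C. Further passages are unnecessary for this catalog entry.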